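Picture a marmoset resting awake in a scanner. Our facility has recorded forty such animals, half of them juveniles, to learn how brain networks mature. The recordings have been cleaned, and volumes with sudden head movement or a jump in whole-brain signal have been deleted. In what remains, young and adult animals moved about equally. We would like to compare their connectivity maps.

Would you go ahead? You might first correlate each connection with mean motion across animals, which we call a QC-FC check, and it might look excellent. But ask yourself where that mean came from. We deleted the worst movements and averaged the rest! One animal may have kept nearly everything and another only half, and the mean cannot tell you which. The second animal's connectivity is noisier and may be biased. If it is mostly juveniles who lose volumes, that bias could look like development.

So write down three numbers per animal: mean displacement in the kept volumes, how many volumes were scrubbed, and what fraction survived. For equally long scans, those last two tell the same story.

Next, pick a fixed random set of grey matter voxels, say a thousand, and correlate each pairwise connection with each number across animals. If you used several facilities, keep them separate, since their differences can create correlations. Shuffle the numbers among animals many times to see what chance produces. Overlay the real and shuffled densities and measure their shared area. You want more than 95%, and you want it for all three numbers.

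Suppose motion passes and the surviving fraction fails. That is a failure. Go back to your denoising. Look at each animal's connectivity histogram, which should peak near zero with a slightly positive mean. Drop corrupted scans, irreparable normalisations, and animals more than three interquartile ranges above the upper quartile for motion or below the lower quartile for fraction kept. Then rerun everything. Still short? Consider removing the animal with the smallest fraction, retesting, and stopping as soon as all pass. If you are shedding many animals, fix the cleaning instead.

Do this before comparing ages, and publish the overlaps from before and after. Remember that 95% is a convention with limited support from human scans, so inspect your own plots. A pass does not vouch for every connection.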